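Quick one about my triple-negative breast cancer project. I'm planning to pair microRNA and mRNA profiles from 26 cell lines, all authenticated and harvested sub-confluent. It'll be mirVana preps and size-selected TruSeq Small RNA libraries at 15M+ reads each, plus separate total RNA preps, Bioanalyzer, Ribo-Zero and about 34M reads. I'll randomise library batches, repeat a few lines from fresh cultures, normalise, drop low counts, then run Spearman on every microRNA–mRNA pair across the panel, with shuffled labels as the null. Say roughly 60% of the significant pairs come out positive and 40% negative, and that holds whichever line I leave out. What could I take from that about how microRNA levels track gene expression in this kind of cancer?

Let's start with what we're counting: relative, steady-state RNA abundance. Most pairs aren't microRNA and target, and direct repression is usually modest, so we shouldn't expect negative correlations to dominate.

What would we see with no targeting at all? These lines span epithelial and mesenchymal states, which move many microRNAs and genes together. If, for illustration, 75% of the responding microRNAs and 70% of the responding genes rise in the same state, we get 60% positive pairs. Shuffling destroys that structure, while omitting one line preserves it. So the covariation is real, but needn't be regulatory.

Could culture create the skew? Consistent harvesting and randomised batches make a handling artefact unlikely. Culture could shift the proportion by ten points relative to tumours, but that limits extrapolation without invalidating the panel measurement. Bulk tumours also add stromal and immune signals.

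We can conclude that, across these triple-negative lines, microRNAs track gene expression in both directions, with a modest positive excess that no single line drives. Shared cell states and co-transcription are the likeliest explanation, and the result neither shows activation nor contradicts repression. To examine targeting, we'd compare predicted targets with matched non-targets after adjusting for subtype.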